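A strong effect in one component becomes a weak, apparently general effect when it is combined with components that behave differently.

Consider adults hunting for rewards after watching someone else try. With the demonstration hidden, mean performance falls as though everyone forgot a little. Yet a minority remember every location and repeat even the failed choices. Why they do so is unknown.

Bacterial growth offers a second case. An additive may alter both the maximal growth rate and the apparent affinity for nutrient, in directions that compensate. The observed rate then barely moves. In each case, the parts must be estimated separately.

**Worked case**

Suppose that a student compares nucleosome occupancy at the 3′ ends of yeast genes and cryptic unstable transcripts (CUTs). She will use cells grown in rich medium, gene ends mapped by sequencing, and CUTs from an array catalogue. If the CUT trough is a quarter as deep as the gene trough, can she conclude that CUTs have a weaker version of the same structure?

Her curve merges loci as the search score merges people, and no opposing change is needed to mislead her. A full trough at a quarter of the loci would give the same mean as a quarter-depth trough at all of them.

Array catalogues do contain such a subgroup. About a fifth of entries lack confirmed stabilisation in cells without the nuclease Rrp6, although this defines a CUT. They dominate the dip, and are probably in part stable transcripts.

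She should first retest each entry with replicated, strand-specific RNA-seq from matched wild-type and rrp6Δ cells. Sustained elevation of roughly twofold confirms membership, good coverage without elevation argues against it, and low coverage leaves it open. She should then plot the groups separately beside the genes, and drop her conclusion if the trough is concentrated in unconfirmed entries.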